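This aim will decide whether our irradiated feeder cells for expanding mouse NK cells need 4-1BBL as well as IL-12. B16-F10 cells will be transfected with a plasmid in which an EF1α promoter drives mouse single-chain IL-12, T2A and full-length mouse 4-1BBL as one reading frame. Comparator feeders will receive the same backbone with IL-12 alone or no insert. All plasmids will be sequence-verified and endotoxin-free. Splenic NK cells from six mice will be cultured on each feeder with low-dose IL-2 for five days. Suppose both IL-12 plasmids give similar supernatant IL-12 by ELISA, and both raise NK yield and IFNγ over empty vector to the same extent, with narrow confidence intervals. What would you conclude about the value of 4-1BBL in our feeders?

Both IL-12 plasmids improve yield and IFNγ equally, and narrow intervals across six mice make a large hidden difference unlikely. Matched backbones and clean DNA leave little room for a plasmid preparation artefact. But the ELISA responds to IL-12 in the medium, whereas the comparison depends on 4-1BBL facing outward on the feeder surface. Nothing measured so far shows that.

Ordinarily, a shared reading frame would reassure me, and sequencing excludes a frameshift. Here, though, the order matters. The IL-12 signal peptide brings the ribosome to the ER translocon, where it is still docked when T2A releases the first protein. What follows is a type II membrane protein, which must leave its N-terminal tail in the cytosol and use an internal anchor to put its C-terminus outside. Emerging at an already engaged channel, that tail could follow IL-12 into the lumen, leaving the ligand inverted or retained. Failed skipping could similarly yield a fusion with the wrong topology. Either could coexist with plenty of secreted IL-12. The anchor may well orient itself correctly, so this is a risk and not a diagnosis.

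Could a properly displayed ligand also look inert? Resting NK cells carry little 4-1BB, but five days with cytokines and tumour cells should induce some. IL-12 could saturate IFNγ output, although that would not readily explain the identical yield. Transient expression will fade, but should cover the first few days. A benefit might emerge only during longer expansion, which limits the conclusion without invalidating a five-day comparison. The absence of usable ligand is the possibility that would invalidate it, because both groups would effectively be IL-12 feeders.

I would conclude that this construct adds nothing over IL-12 alone, and that the value of 4-1BBL remains undetermined. Before dropping it, I would stain live, unpermeabilised, irradiated feeders with mouse 4-1BB-Fc, using IL-12-only cells as the negative and cells transfected with 4-1BBL alone as the positive. Only good surface binding would persuade me to call the ligand dispensable for this culture. I am confident that the check is needed, though I put faulty display at only roughly even odds.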